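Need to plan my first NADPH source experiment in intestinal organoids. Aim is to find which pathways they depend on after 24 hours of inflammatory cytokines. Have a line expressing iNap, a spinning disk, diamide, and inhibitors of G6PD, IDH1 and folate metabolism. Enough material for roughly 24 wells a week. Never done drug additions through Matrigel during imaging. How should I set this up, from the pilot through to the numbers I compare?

I'd give cytokines alone for 24 hours, add inhibitors shortly before imaging, and measure recovery from a diamide pulse. Inhibitors present all day would alter the adaptation you want to test, and prolonged methotrexate may also inhibit NADP+ synthesis by NAD kinase.

1. Use week one to sort out delivery. Plate small organoids in thin 5 to 10 µL Matrigel layers on glass, and image those near the coverslip at 37°C in phenol red-free medium. Time the entry and washout of fluorescein as a rough guide, and exchange medium gently at the wall. If washout takes more than a few minutes, seed on top of a thin Matrigel coat.
2. In week two, try 50 to 500 µM diamide for five minutes in control and inflamed organoids. Choose the lowest dose giving a clear drop and recovery within 30 minutes. Check that cytokines leave most organoids intact, and pilot inhibitor doses, starting near 50 µM for G6PDi-1 or 10 µM for methotrexate. Make sure your IDH1 inhibitor hits the wild-type enzyme, since many are mutant-selective.
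3. For the main experiment, cross cytokines or no cytokines with vehicle and the three inhibitors. Three wells per condition makes 24. Repeat in at least three independent weeks, staggering cytokine additions to match imaging times.
4. Add inhibitors 30 to 60 minutes beforehand and keep them in every solution, with matched DMSO. Image with 405 and 488 nm excitation every 30 seconds through five minutes of baseline, the pulse and 30 minutes of recovery. Follow about five organoids per well, excluding the autofluorescent lumen. Check key effects with iNapc, because iNap is pH-sensitive.
5. From background-subtracted ratios, extract baseline, drop size, initial recovery rate and final plateau relative to baseline. Average by well and treat weeks as replicates.

Your key number is the inhibitor's effect in inflamed organoids minus its effect in controls. Calculate it for both rate and plateau, since a drug can leave recovery incomplete without slowing it. If no single drug does much, try pairs, because these pathways can cover for one another.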